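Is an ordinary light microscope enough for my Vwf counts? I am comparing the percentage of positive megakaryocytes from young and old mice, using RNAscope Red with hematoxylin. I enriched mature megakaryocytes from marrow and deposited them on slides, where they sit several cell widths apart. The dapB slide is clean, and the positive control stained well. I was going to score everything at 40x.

Yes, go ahead in brightfield. Undercounting becomes a concern in intact marrow, where the packed, hematoxylin-dark nuclei of small cells obscure the dots. In that setting you would check the red product's fluorescence with a TRITC/Cy3 filter before accepting a negative. Your cells are large and isolated, so their cytoplasm is open to view and that obstruction is absent. Choose a dot-count cutoff from dapB, apply it equally to both age groups, and divide positive megakaryocytes by all megakaryocytes scored for each mouse.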